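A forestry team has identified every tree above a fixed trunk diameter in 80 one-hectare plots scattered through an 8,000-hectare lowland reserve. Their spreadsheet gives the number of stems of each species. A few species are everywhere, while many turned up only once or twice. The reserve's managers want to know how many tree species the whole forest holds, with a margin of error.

Build the error bar from what was actually counted: s species and n stems in area a, out of a total area A. Fisher's classical variance for a species count levels off near α ln 2, where α is the logseries diversity parameter. Evaluated for the whole reserve, it ignores that 99% went unvisited.

1. Under a logseries, the expected number of species with k sampled stems is αxᵏ/k, where x = a/(a + ω) and ω = aα/n. Singletons should therefore be about twice as numerous as doubletons. Check this and run a chi-squared test of fit.

2. Summing over k gives s = α ln(1 + n/α). Solve numerically for α and calculate ω.

3. Enlarging the area gives S = α ln(1 + A/ω), leaving U = S − s species unseen.

4. Each species is detected with probability p = ln(1 + a/ω)/ln(1 + A/ω), so s is a binomial draw from S. Chance variation in the number missed contributes a variance of about U.

5. The fitted parameter is also uncertain, with variance roughly α/(s/α − x). A unit change in α moves U by U/α − X + x, where X = A/(A + ω). Squaring this sensitivity and adding the two contributions gives

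   Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

6. Report S ± 1.96√Var(S). At 1% sampling, expect a margin three to five times the classical one.

7. Check by repeatedly drawing richness from Binomial(S, p), assigning abundances k ≥ 1 with probability proportional to xᵏ/k, and refitting. About 95% of intervals should cover S. Nonparametric estimators give lower bounds and cannot serve as the check.

The interval excludes spatial clumping and model error. Lognormal or geometric abundances can inflate S badly, and a good local fit does not establish the regional distribution. Field validation reaches only to doubling the area, so present this estimate as conditional on the logseries.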